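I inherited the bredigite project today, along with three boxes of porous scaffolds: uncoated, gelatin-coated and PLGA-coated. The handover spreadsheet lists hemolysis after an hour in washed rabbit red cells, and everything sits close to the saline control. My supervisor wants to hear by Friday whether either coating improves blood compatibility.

I can't call this a tie yet. Bredigite keeps releasing ions, so these groups could diverge widely overnight. I'll run separate, equally loaded triplicates for 1 and 24 hours at 37 °C. Since cells also deteriorate unaided, each duration gets its own saline and water controls, plus cell-free scaffold blanks. From blank-corrected supernatant absorbances, I'll calculate 100 × (sample − saline)/(water − saline). Friday's answer will include both readings but rest on the later one. The evidence for late lysis is slim, so I need to see what our own scaffolds do.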